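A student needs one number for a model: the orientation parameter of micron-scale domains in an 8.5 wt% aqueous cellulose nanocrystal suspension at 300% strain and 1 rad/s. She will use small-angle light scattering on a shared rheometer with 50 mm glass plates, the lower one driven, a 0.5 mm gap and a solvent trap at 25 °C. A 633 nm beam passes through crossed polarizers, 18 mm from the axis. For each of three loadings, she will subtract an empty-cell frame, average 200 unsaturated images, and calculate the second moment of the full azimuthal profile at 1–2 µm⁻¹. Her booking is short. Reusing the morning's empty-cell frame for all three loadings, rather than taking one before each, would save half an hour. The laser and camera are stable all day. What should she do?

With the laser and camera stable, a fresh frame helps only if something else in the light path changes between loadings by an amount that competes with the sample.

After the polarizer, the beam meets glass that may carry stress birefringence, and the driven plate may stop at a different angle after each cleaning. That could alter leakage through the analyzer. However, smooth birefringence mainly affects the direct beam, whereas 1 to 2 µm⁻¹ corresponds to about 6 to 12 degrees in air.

Scratches or dried residue can scatter that far, and their light need not be spread evenly around the ring. A second moment cannot tell who contributed an anisotropy, so a pair of opposite streaks from the glass would be counted as domain orientation. With the beam 18 mm off axis, such a contribution would depend on plate angle, which a stable laser and camera do nothing to fix.

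One might expect the analyzer and a strongly scattering suspension to make this negligible, and nothing in the stated setup says otherwise. It took experiment to show that the expectation can fail. Narrow streaks along the vorticity axis can appear with no sample present, survive crossed polarizers, and vanish when the lower plate is turned. How common they are is uncertain, but one clean frame cannot exclude them.

She should therefore replace both options with one set of empty-cell images at several lower-plate angles, covering the roughly 5 degrees each way that the plate will travel, and return to that position for every loading. Streaks that survive cleaning should be excluded with a fixed mask before she calculates the moment. She should also confirm that 300% applies at the beam, since that strain at the rim gives only 216% there.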